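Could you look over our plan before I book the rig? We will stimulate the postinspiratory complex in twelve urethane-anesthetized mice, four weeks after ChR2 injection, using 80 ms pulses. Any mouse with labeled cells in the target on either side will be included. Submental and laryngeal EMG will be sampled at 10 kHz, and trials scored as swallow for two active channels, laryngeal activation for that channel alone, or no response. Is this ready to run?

Your inclusion rule admits animals in which light will recruit only a small, lopsided share of the network, while your scoring assumes that muscles active together are working together. When a circuit that orders a movement is only partly engaged, that assumption can fail, because the components may appear without the order. A weakly labeled mouse could thus earn a high swallow score from events that are not swallows.

With sparse, uneven expression here, the submental channel may still burst clearly, but peak after the laryngeal channel. The activity fits within the light pulse and lengthens as the pulse does. This pattern rests on few animals, but your scheme would have no way to show it. Moving such trials into laryngeal activation would hide it too.

So make some changes before booking. Begin each recording with water-evoked swallows. Replace the single pulse length with five between 40 and 200 ms, about 25 trials each, distributed over the respiratory cycle. Calculate laryngeal minus submental peak time, and fit burst duration against pulse duration for each mouse and pattern.

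A swallow has a positive lag and a nearly flat fit, and continues after short pulses. Add a fourth category, atypical mixed response, for clear two-channel bursts with a negative lag and a rising fit. Have someone blind to the EMG count cells on each side, and present the atypical mice separately.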